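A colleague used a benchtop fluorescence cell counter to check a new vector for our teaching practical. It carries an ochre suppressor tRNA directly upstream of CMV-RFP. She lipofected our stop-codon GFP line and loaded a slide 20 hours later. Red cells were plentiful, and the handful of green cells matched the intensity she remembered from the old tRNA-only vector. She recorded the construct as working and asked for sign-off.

Neither observation justifies approval yet. CMV-driven Pol II transcription can interfere with a Pol III gene on the same molecule, reducing the number of green cells severalfold while red counts and green intensity stay ordinary. She should count green cells as a proportion of all live cells, running both vectors at equal copy numbers and reading enough slides to resolve 1%. If the new vector falls short, she should supply RFP on its own plasmid, since reorienting it probably won't help. That remedy is not fully established and needs the same count.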